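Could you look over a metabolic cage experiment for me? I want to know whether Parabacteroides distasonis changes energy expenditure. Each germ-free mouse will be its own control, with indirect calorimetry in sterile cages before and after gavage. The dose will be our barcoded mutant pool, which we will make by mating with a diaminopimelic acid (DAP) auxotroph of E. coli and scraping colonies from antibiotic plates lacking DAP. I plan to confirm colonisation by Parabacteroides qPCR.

A quick before-and-after comparison would assign the whole change to Parabacteroides without showing that it arrived alone. Germ-free mice given Bilophila wadsworthia libraries made this way can have E. coli in their stool DNA, probably from donor cells that outlast selection. Your pool needs checking too, and your qPCR cannot see E. coli.

Spread some of the actual gavage suspension on LB with and without DAP, and incubate it in air, where Parabacteroides will not grow. Run the donor alongside as a positive control, and test any colonies by PCR for a donor marker such as pir. Do the same with stool collected during the second calorimetry period.

If both dose and stool are negative, analyse the paired readings as planned and give the detection limit. If either contains E. coli, describe the change as a response to a mixed exposure, since its presence alone cannot tell you how much it contributed. In that event, repeat the calorimetry in fresh mice given a pure culture before you attribute any change in energy expenditure to Parabacteroides.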